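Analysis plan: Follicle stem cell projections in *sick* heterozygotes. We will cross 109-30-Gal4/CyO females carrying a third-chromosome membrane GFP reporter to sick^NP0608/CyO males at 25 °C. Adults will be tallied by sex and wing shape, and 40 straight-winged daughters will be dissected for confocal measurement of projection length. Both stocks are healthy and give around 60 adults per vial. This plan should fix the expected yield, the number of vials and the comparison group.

The driver and the mutation affect the same gene. The 109-30-Gal4 element is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so the intended daughters would have no normal copy. Standard balancer arithmetic gives one third straight wings and four vials. We instead expect about zero, and will proceed as follows.

1. We will record the driver as a *sick* mutant chromosome. If our stock's identity is doubtful, we will map it by splinkerette PCR, digesting genomic DNA with BstYI, ligating adaptors, running two nested PCR rounds and sequencing the flank.
2. We will confirm the assignment by complementation against sick^NP0608, and by comparing the driver's expression with that of an independent Gal4 insertion in *sick*. Each driver will be crossed to the reporter separately.
3. The complementation cross will double as a pilot, with 150 adults scored. The existing evidence covers one allele, without counts or a lethal stage, so rare survivors are possible and other alleles would need their own tests. With full viability, the chance of no straight wings among n adults is (2/3)^n. If none appear, we will report an approximate 95% upper limit of 3/n, or 2%.
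4. We will expand only if the class survives in useful numbers. At viability v relative to curly siblings, its fraction is f = v/(2 + v). Collecting N females at A adults per vial takes 2N/(Af) vials on average, here 80/(60f). No number of vials suffices when v is zero.
5. Otherwise, as we anticipate, projections will be measured after driving *sick* RNAi with 109-30-Gal4, restricted to adults by temperature-sensitive Gal80. Knockdown is expected to shorten projections and raise differentiation markers.

The comparison group will have the same driver, reporter, Gal80 and temperature shift, with a control RNAi. This matters because *sick* acts in these cells and the driver alone may impair one copy.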